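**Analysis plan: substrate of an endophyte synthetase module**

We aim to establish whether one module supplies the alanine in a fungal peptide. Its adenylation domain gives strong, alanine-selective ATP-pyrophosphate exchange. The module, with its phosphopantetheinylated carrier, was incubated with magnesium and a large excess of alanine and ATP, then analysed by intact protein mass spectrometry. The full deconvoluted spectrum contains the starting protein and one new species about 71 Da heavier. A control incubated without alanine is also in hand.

The existing spectra will be analysed as a standard loading experiment. Excess substrate complicates this measurement when a module attaches several residues, because multiples of the residue mass then appear in place of the expected shift. Such a pattern would require a repeat at roughly two equivalents of amino acid and ATP per protein. Here the only new species corresponds to one residue despite the excess, so no repeat is scheduled. Hydroxylamine trapping is likewise unnecessary, since it serves to recover activity that exchange has missed.

We will first check that the starting mass matches the phosphopantetheinylated protein. We will then calculate the residue count as the observed shift divided by (amino acid mass − 18.01 Da). For alanine, the divisor is 89.09 − 18.01, or 71.08 Da.

Alanine will be accepted if the count equals one within instrument error and the heavier species is absent from the control. Finally, we will compare the assignment with the peptide's composition, allowing that a single module may supply alanine at several positions.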